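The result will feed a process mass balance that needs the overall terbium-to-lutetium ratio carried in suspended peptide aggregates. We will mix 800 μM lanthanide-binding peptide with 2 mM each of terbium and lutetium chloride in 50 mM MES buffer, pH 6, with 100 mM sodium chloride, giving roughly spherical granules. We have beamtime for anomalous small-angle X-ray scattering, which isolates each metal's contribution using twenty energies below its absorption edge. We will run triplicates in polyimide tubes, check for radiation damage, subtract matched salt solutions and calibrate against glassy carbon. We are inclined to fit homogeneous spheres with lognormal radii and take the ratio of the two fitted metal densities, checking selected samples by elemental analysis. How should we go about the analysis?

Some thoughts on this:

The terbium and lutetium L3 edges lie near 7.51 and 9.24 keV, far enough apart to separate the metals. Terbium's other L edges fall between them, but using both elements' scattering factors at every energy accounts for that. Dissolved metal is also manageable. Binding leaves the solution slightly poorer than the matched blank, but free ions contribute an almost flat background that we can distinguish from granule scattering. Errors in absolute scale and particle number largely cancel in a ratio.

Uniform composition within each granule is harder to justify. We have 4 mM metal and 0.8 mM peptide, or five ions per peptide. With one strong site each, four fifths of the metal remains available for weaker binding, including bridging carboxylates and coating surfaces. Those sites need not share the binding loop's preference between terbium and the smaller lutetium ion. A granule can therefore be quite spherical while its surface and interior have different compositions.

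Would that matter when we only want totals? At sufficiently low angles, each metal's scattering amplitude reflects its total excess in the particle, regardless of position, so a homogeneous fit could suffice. Both metals occupy the same granules, so a shared radius and size distribution put their average densities on the same footing. Nothing in the set-up establishes strong layering, and the planned elemental analysis would expose an appreciable bias.

Does the excess of metal cause any other trouble? The granules might accumulate some lanthanide salt that is not bound to peptide, and subtracting a matched solution would not remove it. A homogeneous fit would count it together with the bound ions. That would mislead us if we wanted ions bound per peptide. Our mass balance, however, needs everything the aggregates carry, so metal in binding sites, on surfaces and in accumulated salt all belongs in the total.

We should go ahead with homogeneous spheres and lognormal radii, sharing the geometry across both edges and allowing for the flat background. We can then report the ratio of the two metal densities as the overall aggregate composition, with the triplicate spread and the planned elemental comparison. We can be reasonably confident that this will serve the mass balance.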